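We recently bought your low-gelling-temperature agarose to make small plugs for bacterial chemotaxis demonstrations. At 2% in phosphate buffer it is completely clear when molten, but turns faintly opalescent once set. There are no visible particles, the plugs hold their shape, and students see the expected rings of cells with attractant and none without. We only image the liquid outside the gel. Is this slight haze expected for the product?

Yes, a faint opalescence is normal for 2% low-gelling-temperature agarose. As the solution sets, the agarose chains gather into a network of bundles that scatter a little light, so a clear melt becomes a slightly hazy gel. With no particles, firm plugs and rings only when attractant is present, your preparation is working as it should, and the haze won't affect imaging in the surrounding liquid.

You can carry on with the same recipe. If you ever want to image through the gel, a thinner plug or about 1.5% agarose will be a little clearer, though more delicate to handle.

To save time before a class, melt one batch and hold small, capped aliquots at 40 to 45 °C, adding attractant just before casting. This avoids repeated boiling, which drives off water and concentrates both the agarose and the buffer.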